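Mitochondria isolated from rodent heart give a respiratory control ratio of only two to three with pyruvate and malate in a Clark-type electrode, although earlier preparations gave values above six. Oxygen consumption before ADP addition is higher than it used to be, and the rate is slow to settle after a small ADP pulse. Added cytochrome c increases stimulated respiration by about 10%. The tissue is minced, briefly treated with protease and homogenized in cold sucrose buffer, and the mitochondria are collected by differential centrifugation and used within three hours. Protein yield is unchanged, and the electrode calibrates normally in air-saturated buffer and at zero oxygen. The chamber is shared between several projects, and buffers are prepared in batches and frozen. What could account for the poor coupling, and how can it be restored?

The likeliest cause is an increased proton leak, from either uncoupler carried over in the shared chamber or a bad buffer batch. A 10% cytochrome c response suggests a largely intact outer membrane, making rough homogenization less likely.

- Chamber carryover. FCCP and similar compounds stick to stoppers and stir bars and survive water rinses. Wash repeatedly with ethanol, as the chamber material allows, then with BSA solution and water. Replace the membrane and use dedicated syringes.
- Fatty acids or calcium. Make fresh buffers with 0.5 to 1 mM EGTA and fatty acid free BSA, about 0.5% for isolation and 0.1% for respiration. Check the pH at working temperature.
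- Contaminating ATPases. These regenerate ADP, particularly with magnesium present, and would explain the slow return to state 4. Discard the fluffy layer and wash the pellet once more.

To distinguish them, add oligomycin, about 1 µg/mL, after the ADP pulse. A large fall in the residual rate indicates ATP turnover, whereas a persistently high rate indicates leak. Then split one heart between old and fresh buffers and run both before and after cleaning the chamber. Rescue by BSA alone is not decisive, because it binds both fatty acids and FCCP.

If coupling remains poor, check the protease lot, shorten the digestion and assay within an hour.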